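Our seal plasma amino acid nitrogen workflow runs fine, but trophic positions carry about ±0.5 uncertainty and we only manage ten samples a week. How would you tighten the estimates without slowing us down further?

I'd work on the calculation first, because most of that ±0.5 probably comes from the trophic discrimination factor. At trophic position 4, a factor of 7.6 ± 1.2‰ contributes nearly ±0.5, whereas 0.5‰ errors on both glutamic acid and phenylalanine contribute about ±0.1. Confirm this by setting each error to zero in turn in your propagation.

- Use an equation with a separate seal step, if you don't already. That step is only around 4.3‰, so using 7.6‰ throughout biases estimates low.
- Anchor to local prey. Running a few pooled samples once leaves only the seal step to estimate, although you still need the prey's trophic position. Archived plasma and feed from captive seals would constrain that step too.
- Combine several well-resolved trophic amino acids, each with its own constants, and add lysine as a source if it is reliable. This needs no extra injections.
- For group comparisons, use glutamic acid minus phenylalanine directly, or treat the constants as shared in a hierarchical model, so their error largely cancels.

If measurement error dominates instead, check phenylalanine's peak size and separation before adding replicates. Where standards and duplicates already agree within 0.5‰, drop any routine third injection to gain time. Around ±0.3 is a reasonable target, but more seals alone won't shrink error in the constants.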